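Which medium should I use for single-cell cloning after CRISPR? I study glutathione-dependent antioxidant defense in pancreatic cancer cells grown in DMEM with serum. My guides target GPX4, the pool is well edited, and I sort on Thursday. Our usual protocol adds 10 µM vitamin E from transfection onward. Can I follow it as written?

Yes, use the vitamin E. Ferroptosis protection falls short when the deleted gene is GCLC, because those pancreatic knockouts die mostly by apoptosis and are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Your target is GPX4, whose loss does cause ferroptosis, so that recipe does not apply. Keep 10 µM vitamin E present through sorting and expansion. Findings vary between labs, so confirm the dependence by withdrawing it from a spare culture of a verified clone. BODIPY C11 oxidation should rise and viability should fall.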